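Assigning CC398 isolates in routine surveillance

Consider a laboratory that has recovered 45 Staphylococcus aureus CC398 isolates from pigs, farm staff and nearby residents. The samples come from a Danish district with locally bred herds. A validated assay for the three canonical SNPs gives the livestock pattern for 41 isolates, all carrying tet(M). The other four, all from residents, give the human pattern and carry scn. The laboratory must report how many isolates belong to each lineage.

The SNP assay recognises the livestock lineage prevalent in Europe and North America, so its interpretation depends on which lineage local animals carry. In China, a separate animal-adapted clade gives the human pattern, and identifying it requires a tree with regional animal genomes, supported by missing immune evasion genes and markers such as tet(L).

These herds are Danish and locally bred. The classic lineage predominates among CC398 in such pigs, and every pig isolate here has typed accordingly. The standard interpretation therefore applies.

First verify the controls and confirm that the three positions agree within each isolate, repeating any ambiguous reaction. Then compare the calls with the accessory genes. Here tet(M) supports the livestock calls, while scn and the human source support the remaining four. Report 41 livestock-associated and four human-associated isolates. No additional genome analysis is needed for this count.

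The report should describe these categories as ancestry. Establishing how a particular person acquired a strain requires exposure histories and finer typing.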